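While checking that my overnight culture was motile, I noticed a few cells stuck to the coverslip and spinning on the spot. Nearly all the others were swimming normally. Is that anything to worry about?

No, that's normal. Those cells have almost certainly stuck to the glass by a flagellum, so the motor turns the cell body instead of the filament. It's the same effect used deliberately in tethered-cell assays, and it shows that their motors are working.

With nearly all the others swimming normally, your culture is motile and you can carry on as planned. When judging motility, focus a little way into the liquid, away from either glass surface, and look within a few minutes of making the mount, before oxygen runs low.

If sticking ever gets in the way of filming or tracking, coat the glass with about 1% BSA for ten minutes and rinse it before adding cells, or use a hanging drop.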